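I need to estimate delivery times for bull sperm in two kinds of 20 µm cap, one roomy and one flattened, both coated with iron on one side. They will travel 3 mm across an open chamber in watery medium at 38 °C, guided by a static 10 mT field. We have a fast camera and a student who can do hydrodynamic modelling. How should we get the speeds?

You have two things holding the front of a self-propelled body, and neither can be assumed to leave propulsion alone. A living drive changes its action with the constraints placed on it. The cavity's shape determines whether the head can roll freely, while the field resists its yaw. A model with a prescribed beat misses the cell's response to both, and an unsteered recording misses the second, so it would make your swimmers look too slow.

Expect 10 mT to raise speed about 1.7 times through greater distance per beat, probably because the waveform changes. Frequency depends mainly on the cavity, and is higher with the head locked.

Those estimates rest on few cells, so use the camera. Film each design with the field off and at 10 mT, taking three seconds at about 500 frames per second. Smooth positions over 0.1 seconds for path speed, obtain frequency from flagellar curvature, and divide to get distance per beat. Watch empty caps for drift to exclude pulling. Because guided tracks can be helical, calculate each delivery time as 3 mm divided by the field-on rate of advance towards the target.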